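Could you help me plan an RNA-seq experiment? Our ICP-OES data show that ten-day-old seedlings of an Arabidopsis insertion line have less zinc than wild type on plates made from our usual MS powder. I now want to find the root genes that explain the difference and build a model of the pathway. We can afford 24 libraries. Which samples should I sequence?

Before spending the libraries, establish which medium produces the difference. MS powder can include citrate, a chelator missing from the standard recipe, which can lower seedling iron and bring out genotype differences in zinc. If you sequence only on that powder, you could build a citrate response into your model as a general defect.

Ask the supplier for the complete formulation. Mix MS from individual salts, supplement portions with 0, 50 and 100 µM citrate at pH 5.7, and run your powder alongside. Measure iron and zinc at day 10 in both lines, using at least three pools of about 200 seedlings per line and medium. Then test whether genotype and citrate interact. The effect has little evidence behind it so far, and your line may not show it.

If the zinc ratio shifts, sequence both genotypes on lab-made MS with and without citrate, using six replicates each, and look for genes showing the same interaction. If it stays constant, use the citrate-free baseline and spend the spare libraries on a later harvest.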